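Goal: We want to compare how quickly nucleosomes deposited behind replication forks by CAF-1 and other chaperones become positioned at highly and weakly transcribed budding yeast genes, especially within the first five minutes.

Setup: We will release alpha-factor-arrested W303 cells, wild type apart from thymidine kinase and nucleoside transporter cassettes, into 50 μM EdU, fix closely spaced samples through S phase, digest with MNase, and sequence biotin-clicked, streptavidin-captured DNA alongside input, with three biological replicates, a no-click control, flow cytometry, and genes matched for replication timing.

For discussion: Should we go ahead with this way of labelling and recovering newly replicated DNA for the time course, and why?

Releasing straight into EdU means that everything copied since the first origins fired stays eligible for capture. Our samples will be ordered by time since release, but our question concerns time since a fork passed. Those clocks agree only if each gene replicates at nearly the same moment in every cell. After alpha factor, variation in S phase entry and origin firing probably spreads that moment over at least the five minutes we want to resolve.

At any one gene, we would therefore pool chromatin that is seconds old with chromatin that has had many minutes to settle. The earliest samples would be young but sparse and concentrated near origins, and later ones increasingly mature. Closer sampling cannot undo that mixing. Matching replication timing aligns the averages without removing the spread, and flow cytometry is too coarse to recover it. Those earliest samples are the ones we need, however, and streptavidin capture is well suited to recovering sparse material. Cells that have not begun replication contribute essentially no labelled DNA. We can estimate the age of what we recover from how far reads have spread around isolated early origins, divided by fork speed, and compare highly and weakly transcribed genes there.

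Could the label itself disturb the process we are timing? That would be a real risk in cells lacking CAF-1 or another assembly factor, where an altered nucleotide might add to existing replication stress and stall S phase. Although our question names CAF-1, we are not removing it. These cells are wild type apart from the labelling cassettes, we fix them within their first S phase, and the planned flow cytometry would show gross slowing.

We should go ahead with release into 50 μM EdU and click capture as proposed, because it strongly enriches the small amount of very young chromatin that our comparison depends on.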